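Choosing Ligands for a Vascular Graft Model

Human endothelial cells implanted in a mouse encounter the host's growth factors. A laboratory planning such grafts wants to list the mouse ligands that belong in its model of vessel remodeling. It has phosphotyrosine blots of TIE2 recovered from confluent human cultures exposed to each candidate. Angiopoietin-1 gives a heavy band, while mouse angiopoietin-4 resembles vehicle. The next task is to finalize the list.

Angiopoietin-4 cannot yet be dropped. A weak agonist may activate only a small receptor pool at cell-cell junctions, and lysis mixes that pool with all the unresponsive TIE2. First stimulate confluent cultures for one hour and stain for phospho-TIE2 (Tyr992) and total TIE2. Outline junctions without viewing the phospho channel, subtract background, and divide phosphorylated by total signal within each outline. Keep any ligand whose ratio consistently exceeds vehicle across at least three independent experiments. Exclude one as inactive under these conditions only if imaging is also negative and the controls worked.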